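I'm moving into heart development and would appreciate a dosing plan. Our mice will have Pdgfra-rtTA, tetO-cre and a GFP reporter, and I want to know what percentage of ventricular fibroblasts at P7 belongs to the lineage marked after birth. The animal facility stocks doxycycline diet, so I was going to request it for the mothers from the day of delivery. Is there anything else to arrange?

Arrange to inject pups. For newborn lung mesenchyme with your driver and tdTomato, diet alone gives far lower labeling than diet plus injection. If heart behaves similarly, your percentage would come out low, so test your tissue and reporter first. Split a few litters at P0, giving half the pups 100 mg/kg doxycycline once intraperitoneally and their littermates vehicle. Feed all mothers the 625 mg/kg diet from P0 to P7, then compare how many Pdgfra-expressing cells per hundred show GFP. Skip injections in the main experiment only if the groups roughly match.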